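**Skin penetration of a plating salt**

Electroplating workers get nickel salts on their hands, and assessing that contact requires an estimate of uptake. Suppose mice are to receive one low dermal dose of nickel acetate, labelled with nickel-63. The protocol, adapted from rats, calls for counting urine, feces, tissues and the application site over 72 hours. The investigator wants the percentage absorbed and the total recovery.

Summing recovered label gives a sound estimate when the samples cover every route by which the label leaves. With carbon-14, that includes breath. Mice can exhale a few percent of a nonvolatile, ring-labelled compound's dose as CO₂ even when rats exhale almost none, so mouse studies with that label collect expired air by default.

Here the radioactive atom is nickel. Neither metabolism nor breakdown on the skin turns nickel ions into a gas. The acetate can be oxidized to CO₂, but its carbon is unlabelled and has no place in the count. The usual collections are therefore the right ones.

1. Clip the back, apply a measured dose to a marked area, and cover it with a guard to prevent grooming. Assay the dosing solution and applicator to establish the activity delivered.
2. House the mice singly in metabolism cages. Collect urine at 4, 8, 12, 24, 48 and 72 hours, rinsing the cage each time. Collect feces daily.
3. At termination, remove the guard, wash the dose site and excise it. Keep the guard, washes and skin as separate samples.
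4. Collect blood, organs, gut contents and the remaining carcass.
5. Digest the solid samples and count all samples by liquid scintillation, with the usual background and quench corrections. Scale each aliquot to its whole sample.
6. Calculate percentage absorbed as 100 × (urine + cage rinses + feces + gut contents + tissues and carcass, excluding the dose site) / activity applied.
7. Report dose-site skin and unabsorbed material separately, and add both to the absorbed amount to obtain total recovery.

Run the nickel study in ordinary metabolism cages without air traps, and report absorption from excreta and tissues as planned.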